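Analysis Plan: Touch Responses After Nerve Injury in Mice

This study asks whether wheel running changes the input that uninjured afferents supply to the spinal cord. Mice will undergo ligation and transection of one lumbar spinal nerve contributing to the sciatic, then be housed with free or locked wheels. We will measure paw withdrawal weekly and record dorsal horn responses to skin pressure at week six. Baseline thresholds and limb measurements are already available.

Comparing the groups directly could mistake a difference in regeneration for a change in spared input. In rats, a ligated and cut L5 can bypass its suture, conduct from the sciatic nerve by two weeks and reach the paw by three to four. That evidence is limited and may not hold in mice, so we will check our own preparation.

1. We will estimate earliest arrival in days as the distance from lesion to test site divided by 4 mm/day. A 40 mm path gives ten days. This upper rate is borrowed from rats and serves only as a guide.

2. In separate mice from each group, we will inject DiI into the paw just after transection. Labeled neurons in the injured segment's ganglion at week six will indicate reinnervation.

3. Behavioral testing will use one fixed site in the neighboring intact dermatome. Because dermatomes overlap, thresholds obtained near or after estimated arrival will be reported as potentially involving both populations.

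4. At the terminal session, we will inspect the ventral side of the ligature microscopically for translucent or white regrowth. An intact knot will not count as evidence of disconnection.

5. Our primary outcome depends on interrupting this route. We will record responses, free the stump, cut it and all regrowth at the original injury, and immediately record again. Both measurements will be reported, since cutting can also remove spontaneous afferent firing and thereby change spinal excitability.

6. Last, because the procedure is destructive, we will record from centrally cut filaments, 30–50 µm thick, across most of the injured segment's dorsal root while stimulating the sciatic nerve and probing the skin. We will not classify fibers by conduction velocity, which changes with remyelination.

Only responses recorded after re-cutting, in mice whose injured root can no longer be activated, will enter the group comparison as spared input.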